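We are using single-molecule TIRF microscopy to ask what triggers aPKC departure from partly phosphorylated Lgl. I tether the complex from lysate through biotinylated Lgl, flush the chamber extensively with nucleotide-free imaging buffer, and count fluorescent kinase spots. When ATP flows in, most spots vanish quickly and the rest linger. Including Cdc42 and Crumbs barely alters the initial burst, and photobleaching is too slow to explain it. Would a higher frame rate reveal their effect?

Change the chamber preparation first. Flushing a surface can remove bound ADP just as washing beads can. Your burst may be empty kinases taking up ATP immediately, while the lingering spots still hold ADP. If the regulators speed ADP departure, faster imaging cannot recover a step that ended during the flush.

Load one channel with imaging buffer containing 10 µM ADP and 10 mM MgCl₂, and leave another without nucleotide. Increase the loading time until the ATP-only burst stops shrinking. Keep ADP in every later solution entering the loaded channel, since even a final rinse could undo the loading.

In separate channels prepared each way, inject buffer, 100 µM ATP, regulators, or ATP with regulators. Hold temperature and the ADP-to-ATP ratio steady across loaded comparisons. Plot the surviving fraction of spots, corrected for bleaching.

Look for loaded complexes that persist in ATP but come apart when the regulators accompany it. Spot loss reports only protein departure, so a claim about accelerated exchange needs a direct measurement of ADP dissociation.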